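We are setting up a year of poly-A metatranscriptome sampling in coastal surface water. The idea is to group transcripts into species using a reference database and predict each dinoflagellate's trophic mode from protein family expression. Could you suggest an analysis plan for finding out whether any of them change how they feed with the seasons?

Plan on two references that both cover your species. For some coastal dinoflagellates, a seasonal switch is present with one and absent with another, so a single run can mislead in either direction. Repeat the species assignment with everything else held constant, and line up the calls for samples classifiable in both runs. See whether they fit each bin's total expression for photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy. Where the runs conflict, present both without choosing. Announce a predicted switch only when it appears twice and the expression agrees.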